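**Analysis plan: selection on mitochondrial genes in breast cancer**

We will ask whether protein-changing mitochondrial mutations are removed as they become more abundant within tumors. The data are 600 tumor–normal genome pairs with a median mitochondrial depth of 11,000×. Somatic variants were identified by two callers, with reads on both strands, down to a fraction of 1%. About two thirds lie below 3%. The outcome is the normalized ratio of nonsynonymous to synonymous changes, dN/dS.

The natural first move is to compare dN/dS between rare and abundant variants using every call. However, systematic errors can survive deep coverage, caller agreement, strand filters and normal subtraction. Errors escape selection, and transversions change proteins more often than transitions do, so false low-level calls could mimic purifying selection. We will therefore fix the threshold first.

1. Calls above 5% in tumor and below 1% in normal, excluding positions 513–525 and 3105–3109, will serve as the benchmark.
2. We will compare its strand-specific trinucleotide spectrum with those at 1–2%, 2–3% and 3–5%, handling the control region separately. Surplus T>G, or erosion of the heavy-strand C>T and light-strand T>C pattern, will flag a bin.
3. We will approximate each bin's minimum artifact share as (p − r)/(1 − r), where p and r are its T>G fraction and the benchmark's. This assumes a constant true spectrum.
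4. We will estimate dN/dS only above 5%, unless every added bin matches the benchmark.

Selection within flagged bins will remain unresolved pending validation with independent, error-corrected libraries.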